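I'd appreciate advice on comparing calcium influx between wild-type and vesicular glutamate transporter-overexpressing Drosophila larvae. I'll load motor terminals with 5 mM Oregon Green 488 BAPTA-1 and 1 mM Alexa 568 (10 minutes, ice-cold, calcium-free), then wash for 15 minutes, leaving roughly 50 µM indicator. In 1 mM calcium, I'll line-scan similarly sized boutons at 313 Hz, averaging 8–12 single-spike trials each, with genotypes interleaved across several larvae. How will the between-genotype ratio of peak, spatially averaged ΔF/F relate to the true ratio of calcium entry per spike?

Peak ΔF/F reports the extra calcium bound by the indicator, relative to resting fluorescence. It follows calcium entry when bouton volume, buffering and resting calcium are comparable and the indicator has capacity to spare.

Saturation deserves consideration because Oregon Green BAPTA-1 has high affinity, with a dissociation constant of a few hundred nanomolar in cytoplasm. Dye beside an open channel will saturate, but it occupies very little of the bouton. With 50 µM indicator adding substantial buffering, one spike in 1 mM calcium should raise spatially averaged free calcium by roughly one to a few hundred nanomolar, leaving much of the dye unbound. Moreover, as the dye captures a larger share of incoming calcium, its signal follows total entry more directly. Some compression is plausible, but a ceiling that erased the difference would require much larger loads, such as those during trains.

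Unequal loading or resting calcium could also bias the ratio, since more dye or a brighter baseline reduces ΔF/F. This would require a systematic difference between genotypes, and nothing given suggests one. Loading is identical and interleaved, while Alexa 568 intensity and the resting green-to-red ratio provide checks on both quantities. Matching bouton size removes most of the volume effect.

Sampling every 3.2 ms could miss the exact peak, but the dye-buffered transient decays over roughly tens of milliseconds or longer. The loss should be a few percent and should largely cancel between genotypes.

The ratio of peak ΔF/F should therefore approximate the true ratio of calcium entry per spike, with any indicator nonlinearity pulling it modestly towards one. As a rough illustration, a true ratio of 0.70 might read as 0.70–0.75. It is a sound relative measure for these matched boutons, although it does not give absolute influx.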